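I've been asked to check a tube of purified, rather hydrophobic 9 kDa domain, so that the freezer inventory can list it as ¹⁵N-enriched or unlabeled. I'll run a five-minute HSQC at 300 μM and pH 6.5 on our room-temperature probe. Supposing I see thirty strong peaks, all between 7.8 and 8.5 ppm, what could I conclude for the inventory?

A concentrated, greasy sample makes me wary, since molecules that stick together can underreport themselves. An aggregating domain may lose its core peaks and seem unfolded when it isn't. That could well happen here, and would matter if I were judging structure.

But I'm only asked whether the isotope is there. Aggregation removes peaks and cannot create strong ones. Natural ¹⁵N abundance is about 0.4%, equivalent to roughly 1 μM labeled protein, which is far too little for this short run.

Thirty strong peaks would therefore establish enrichment, whatever the protein's state. I'll run the sample as it stands and, if they appear, enter it as ¹⁵N-enriched.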